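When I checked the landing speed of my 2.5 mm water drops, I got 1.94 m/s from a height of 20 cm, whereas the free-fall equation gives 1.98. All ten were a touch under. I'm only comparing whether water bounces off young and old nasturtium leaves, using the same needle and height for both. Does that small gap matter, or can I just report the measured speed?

Just report the measured speed. Air drag should slow a 2.5 mm drop by about 2% over a 20 cm fall, which is what you found. The free-fall equation ignores drag, so all ten readings ought to be a touch under. Both sets of leaves receive the same impact, and your comparison is unaffected.

In your methods, give the drop diameter, release height and speed of 1.94 m/s, with the standard deviation of your ten readings. If you want to compare with published work, your Weber number is about 130.

For the leaf runs, measure the 20 cm to the leaf surface and support each leaf flat in the same way, since flexing changes the bounce. Handle them by the stalk or edge because the wax rubs off easily, and aim for a fresh, dry spot between the main veins. Alternate young and old leaves from several plants, counting each leaf as one replicate.

At this speed, drops may break up on a very water-repellent leaf, so score splashing separately from full rebound, partial rebound and sticking. If it hides the difference between ages, lower the needle to about 5 cm for both groups and measure the speed again.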